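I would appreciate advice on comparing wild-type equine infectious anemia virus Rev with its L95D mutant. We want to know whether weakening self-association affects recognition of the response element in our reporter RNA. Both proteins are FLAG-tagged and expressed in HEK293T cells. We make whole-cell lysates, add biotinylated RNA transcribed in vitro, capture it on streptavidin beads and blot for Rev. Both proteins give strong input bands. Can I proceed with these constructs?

Match the amounts of soluble Rev in the two lysates, and run the pull-down with the constructs you have.

Unmodified L95D misleads when Rev must reach RNA inside a nucleus. It loses nuclear localization along with multimerization, so export fails even on short transcripts, which tend to need less multimerization than long ones. Export experiments therefore call for E109K or L95D with a C-terminal SV40 nuclear localization signal. You add RNA to whole-cell lysate, where no nuclear envelope separates it from Rev, so that problem is absent.

Incubate a dilution series of each lysate with a fixed amount of RNA. Include beads alone and an RNA lacking the response element, and wash all samples identically. Quantify bound Rev relative to input within the blot's linear range, using independently prepared lysates. Confirm the self-association defect by co-immunoprecipitating differently tagged copies.

L95D can retain response-element binding in lysates, so similar recovery would be unsurprising. Read a reproducible difference in the usual way, as altered association with this RNA under your conditions.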